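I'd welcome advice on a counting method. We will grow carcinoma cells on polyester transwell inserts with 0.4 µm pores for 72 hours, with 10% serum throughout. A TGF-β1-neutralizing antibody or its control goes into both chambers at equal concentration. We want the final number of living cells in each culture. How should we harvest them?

Most people would ask whether enough antibody diffuses through the membrane, but you are dosing both sides.

More interesting is that harvesting an insert leaves a compartment behind, and anything that accumulates there drops out of the total. In surfactant extraction, much of the product can miss the collected solvent, probably caught in a layer between the liquids. Similarly, in migration assays this antibody can increase the cells that end up on the well floor, unseen by membrane staining.

That requires cells to get through the membrane, and carcinoma cells cannot pass 0.4 µm pores. An ordinary insert harvest therefore covers your whole culture. Transfer the insert's medium to a tube, add a PBS rinse, then trypsinize the upper face and add those cells. Pellet, resuspend in a known volume, and count with trypan blue. The lower plate can be thrown away.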